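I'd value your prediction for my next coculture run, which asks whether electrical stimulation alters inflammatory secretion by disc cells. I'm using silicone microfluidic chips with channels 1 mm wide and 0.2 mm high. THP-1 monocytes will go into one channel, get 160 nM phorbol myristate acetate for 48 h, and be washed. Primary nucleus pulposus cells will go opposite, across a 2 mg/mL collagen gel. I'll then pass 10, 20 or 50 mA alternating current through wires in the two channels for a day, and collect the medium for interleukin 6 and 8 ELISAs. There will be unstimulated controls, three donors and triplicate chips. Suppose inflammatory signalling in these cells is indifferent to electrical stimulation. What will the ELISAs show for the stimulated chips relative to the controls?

My first thought is that these currents are very large for such a small chip. Each channel has a cross-section of 0.2 mm², and medium conducts at roughly 1.5 S/m, giving about 3 kΩ per millimetre along the channel. Even with wires running alongside a long stretch of gel, I'd estimate a few hundred ohms across it.

Taking a favourable 300 Ω and treating the currents as RMS, I get roughly 0.03, 0.12 and 0.75 W, deposited in microlitres of liquid surrounded by insulating silicone. At a rough 100 °C per watt, that means warming of about 3, 12 and 75 °C. Only about 5 or 6 °C sustained for a day is needed to kill cells. Wires confined to the ports would make the resistance far higher, and the stimulator might then hit its voltage limit without delivering the set current.

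I also worry about electrolysis. Milliamps through fine wires can generate bubbles, pH swings, chlorine species and dissolved metal. High-frequency alternation would reduce this, but would not remove the heating. Both processes injure cells whether or not their inflammatory signalling senses electricity. Mild injury could raise secretion, but IL-6 and IL-8 mostly require fresh synthesis, so early death should lower the amounts collected.

If the stated currents really flow, I therefore expect both cytokines to fall below control, sharply at 20 and 50 mA and probably at 10 mA too, although that setting depends most on geometry. This would resemble a dose-dependent anti-inflammatory effect while actually reflecting cell death. Before using donor cells, I'd measure current, voltage, temperature and pH in a cell-free chip. I'd then reduce the current, probably to tens or hundreds of microamps, and confirm viability in both channels by live/dead staining.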